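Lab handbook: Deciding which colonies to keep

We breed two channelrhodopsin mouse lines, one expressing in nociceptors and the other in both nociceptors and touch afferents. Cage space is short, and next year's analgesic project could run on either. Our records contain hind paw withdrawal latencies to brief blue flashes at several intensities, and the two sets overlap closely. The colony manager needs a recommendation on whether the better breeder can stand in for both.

Before retiring either line, test both with slowly rising light. A flash makes afferents fire together, and lines that look alike under that drive can differ sharply under a ramp.

1. Clamp the source and fix the spot size, because hand movement distorts sustained illumination.
2. Find each mouse's 50% threshold with 100 ms pulses, five at each of five intensities, starting low. Add three pulses at each of several increments above threshold to obtain comparable latencies.
3. Program I(t) = Imax × t/15, with t in seconds. Pilot Imax so that the faster line withdraws at roughly 1–2 s, leaving room for late responses. Use that ramp for both lines.
4. Give at least seven ramps per mouse, since variability requires repeats. Counterbalance with pulses, wait at least two minutes between trials, record each ramp throughout, and stop the light at withdrawal.
5. Calculate each mouse's median ramp latency and coefficient of variation (SD/mean), and compare lines with mice as the units. This matters most for the decision, because an erratic responder provides a different drug baseline from a consistent one. Censor nonresponses at 15 s and report their frequency to preserve the slow tail.
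6. Plot cumulative latencies for both waveforms, marking individuals. Split pulse responses at the histogram trough, near 75 ms, and report each cluster's proportion and latency.
7. Check video for lost illumination, check for drift across trials, and give opsin-negative mice full ramps to exclude heating.
8. Film licking and guarding between trials, because later withdrawal need not mean less pain.

If the lines differ in median or consistency, do not treat them as substitutes. Ramps may not separate ours, as the supporting evidence is limited, and the pilot target and spacing are only starting points.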